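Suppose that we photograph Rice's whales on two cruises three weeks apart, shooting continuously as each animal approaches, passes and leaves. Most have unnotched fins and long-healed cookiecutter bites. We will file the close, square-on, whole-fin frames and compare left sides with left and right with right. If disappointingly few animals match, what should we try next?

Fading marks are an unlikely explanation, since long-healed scars should change little in three weeks. Consider instead the selection made before comparison. A rule describing the ideal specimen can exclude real ones wholesale, much as banning any trace of a muscle marker can exclude the mouse aorta's lining cells, which carry such traces for unknown reasons.

Our ideal was designed for fins, so the approaching and departing shots go unread. Whales seen twice may consequently be counted as two.

Return to those shots first. Sunken bite scars can be more legible obliquely, probably because they are shaded, though no best angle is established. Recover everything readable, however distant or partial. Grade body marks on focus and contrast, keeping angle and fin visibility in a separate fin grade. Then rematch, accepting plain-finned animals when two examiners agree on multiple marks, at least one conspicuous.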